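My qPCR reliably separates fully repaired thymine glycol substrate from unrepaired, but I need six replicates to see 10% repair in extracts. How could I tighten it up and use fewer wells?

My best bet is to lower the unrepaired background by digesting the recovered DNA with Endonuclease III before qPCR. Taq sometimes bypasses thymine glycol, and cutting the remaining damaged strands removes that signal. With a 10% background, 10% repair shifts Cq by about 0.9 cycles, whereas with a 1% background it shifts by about 3.4. Digest while the DNA is double stranded, and include an undamaged control.

Primer placement can also lower background. Try a primer that covers the lesion with an A and ends one nucleotide past it, where the damage probably acts like a mismatch. Use non-proofreading Taq, since proofreading can erase most of the discrimination. The best position may vary with sequence, so compare neighboring ones.

To see what limits you, run three independent extract reactions and a zero-time control, each with and without digestion, in triplicate wells.

- If digestion delays the zero-time signal substantially, make it routine. Also check that the undamaged complementary strand cannot amplify.
- If independent reactions disagree, suspect variable recovery or inhibition. Normalize to a lesion-free amplicon on the same substrate, treat with proteinase K, clean up and dilute tenfold.
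- If wells from one reaction differ by more than about 0.2 cycles, pipette 4 to 5 µL of diluted template, use low-binding tubes with carrier, and aim for Cq 18 to 25.

Then test mixtures containing 0, 5, 10 and 20% undamaged substrate in inactivated extract. If 0 and 10% separate cleanly, use duplicate wells and keep your independent reactions. If they still overlap, increase repair with a longer incubation or more extract, or try digital PCR after digestion.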